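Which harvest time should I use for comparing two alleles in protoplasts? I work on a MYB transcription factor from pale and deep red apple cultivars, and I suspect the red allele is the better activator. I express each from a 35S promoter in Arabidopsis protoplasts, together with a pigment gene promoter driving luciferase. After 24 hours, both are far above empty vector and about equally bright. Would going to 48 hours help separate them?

Try a shorter incubation. With a strong promoter driving both activators, output may already be at its limit. Extra time then just lets the weaker allele close the distance, so even a severalfold advantage can read as a tie.

Split each transfection and harvest one portion at around 9 hours and another at 24. That first time is borrowed from a small amount of mammalian work, so you will have to confirm the window in protoplasts. If you have spare cells, also make serial twofold dilutions of the effector, down to a sixteenth of your usual amount or lower, and read them at 24 hours. Leave the reporter unchanged and replace the missing DNA with empty vector.

Within each time and dose, calculate induction as allele signal divided by empty vector signal, then take red over pale. Use conditions in which both alleles clearly beat the control and get brighter with more DNA or time. Check on a western that they accumulate equally there. If they still match, you have meaningful evidence of similar activity on this promoter.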